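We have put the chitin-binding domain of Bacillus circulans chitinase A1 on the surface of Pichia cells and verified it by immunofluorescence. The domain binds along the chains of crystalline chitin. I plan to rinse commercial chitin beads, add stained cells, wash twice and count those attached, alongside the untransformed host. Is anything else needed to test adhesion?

Your plan is suitable as written. Beads can need a preliminary chitinase digestion when the displayed protein recognizes only non-reducing GlcNAc ends, which may be too scarce to hold a cell. Your domain binds along the chains, so the ordinary bead surface already supplies many sites.

Rinse out the storage solution and use the beads directly. Wash both strains identically, count about ten comparable fields for each, and compare attached/(attached + free), without scoring cell clumps as bead binding. Clear attachment above the host background supports adhesion through your domain.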